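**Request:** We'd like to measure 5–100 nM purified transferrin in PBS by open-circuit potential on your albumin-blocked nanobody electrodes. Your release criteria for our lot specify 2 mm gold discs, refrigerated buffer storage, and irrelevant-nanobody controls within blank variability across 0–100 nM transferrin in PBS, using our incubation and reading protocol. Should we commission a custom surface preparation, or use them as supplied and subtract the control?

**Reply:** Any corrected reading makes me ask whether the sample can disturb the reference, since that disturbance would be reported as analyte. Mass spectrometrists overestimate chlorine this way when phosphorus drains the ions that they normalise against.

With nanobody electrodes, passing contact with protein can raise a blocked control's potential, so that subtraction inflates or conceals binding. That error requires a control that moves in your samples. Your lot is released only if its controls hold still with your protein, in your buffer, over your entire range. A specification covering buffer alone would have left the matter open, but this one settles it.

Use the electrodes as supplied. Keep them in buffer, record baselines, run your samples and subtract the control as usual.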